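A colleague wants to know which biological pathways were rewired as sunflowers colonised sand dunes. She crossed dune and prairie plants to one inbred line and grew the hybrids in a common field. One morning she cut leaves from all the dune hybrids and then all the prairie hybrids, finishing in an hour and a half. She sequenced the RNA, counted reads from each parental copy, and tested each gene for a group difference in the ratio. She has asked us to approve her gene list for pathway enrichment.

The list is not ready, because every dune leaf was cut before every prairie leaf. A ratio cancels only influences that scale both alleles equally, and two alleles can respond differently to light, warmth or the clock. Over a field harvest this long, more genes can shift with order than differ by ancestry. Her enrichment could simply identify pathways that respond to the morning.

Plotting population against order will show no overlap, so an order covariate would rely on extrapolation. Trends within groups could expose the problem, but flat trends would not clear her. She should label the list confounded and rebuild it as follows.

1. Plant dune and prairie hybrids in adjacent pairs within randomised blocks. Harvest pair by pair, recording order, time, team and position. This step matters most.
2. Call SNPs from parental DNA and phase them against the inbred tester. Swap alleles in the reads, remap, and discard reads that map differently.
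3. In each sample, keep SNPs showing both alleles, at least ten reads and an absolute log2 ratio below two, accepting that extreme true imbalance is lost. Count each assignable read once per gene.
4. Confirm that the groups now overlap in order. With precision weights, fit log2(non-tester count/tester count) = population + block + team + a cubic in order within each team. Add design covariates, and simplify the curve if plants are few.
5. Report how many genes respond to order and how many to population, and compare population effects with and without adjustment.
6. Check that each sample's log ratios are roughly symmetric around zero, that variation exceeds counting noise, and that siblings agree best where they share haplotypes. This validates only the counting.

Enrichment can then use the surviving genes. They support cis-regulatory divergence in leaves under these conditions, while adaptation to dunes requires further evidence.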